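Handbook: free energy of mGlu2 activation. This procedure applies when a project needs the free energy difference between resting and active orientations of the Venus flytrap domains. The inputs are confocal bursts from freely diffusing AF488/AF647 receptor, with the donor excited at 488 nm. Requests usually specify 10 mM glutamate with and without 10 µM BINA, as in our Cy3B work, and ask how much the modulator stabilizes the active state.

Under 488 nm light, BINA contributes background photons of its own. These can bury bursts and shift others between states, and the free energy inherits the miscount.

1. Replace the requested 10 µM BINA with 1 µM, from a tenfold weaker stock to match the solvent. With saturating glutamate, this keeps bursts distinct and still gives full reorientation. Repeat noisy 10 µM recordings, because lost bursts cannot be restored.
2. Measure receptor-free buffer with and without BINA at working power, since the evidence is qualitative and from one instrument. Require a rate far below the reciprocal of your maximum interphoton time.
3. Check that both doses give equal active fractions on a green-excited reorientation sensor, because incomplete occupancy would understate stabilization.
4. Subtract background rate × burst duration for every channel and condition. Leftover donor background lowers FRET and can pass for a ligand effect.
5. Calculate ΔG = −RT ln[f/(1 − f)], where f is the active fraction. Report the difference between conditions along with the dose, giving only a bound if either population is too small to measure.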